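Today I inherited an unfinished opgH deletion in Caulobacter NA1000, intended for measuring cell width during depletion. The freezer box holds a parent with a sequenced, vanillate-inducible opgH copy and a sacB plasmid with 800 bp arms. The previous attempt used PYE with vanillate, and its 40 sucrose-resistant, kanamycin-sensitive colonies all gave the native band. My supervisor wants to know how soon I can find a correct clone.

Equal arms should give about half deletions, so I cannot blame forty misses on luck. Another hundred PCRs would probably tell me the same thing.

The first thing to change is the PYE. It can block construction of this strain even though the completed strain grows happily in it when induced. Periplasmic glucans protect the envelope at low osmolarity, which offers a plausible reason. The evidence is only qualitative, though, and I cannot assume that salting PYE would work.

I will restart from the parent in M2G plus 0.5 mM vanillate at 30°C. Since I do not know where cells are lost, that goes for the recovery broth, kanamycin plates, outgrowth, sucrose plates and patches alike. Each plating needs three to five days, so I will ask for about three weeks.

Then I will check 24 candidates with primers outside the arms. If none is right, I will review the medium and complementation before picking more. Any hit must show vanillate dependence in spot dilutions and under the microscope. Later derivatives will be built in M2G with vanillate too.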